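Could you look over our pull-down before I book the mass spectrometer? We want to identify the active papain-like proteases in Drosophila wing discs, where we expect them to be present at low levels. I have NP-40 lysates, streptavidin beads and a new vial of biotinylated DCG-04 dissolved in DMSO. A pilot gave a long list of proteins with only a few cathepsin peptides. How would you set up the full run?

Most people add DCG-04 straight from stock, but that ethyl ester can biotinylate many unrelated proteins, which the beads then capture. Adding more probe may worsen this. Instead, make fresh free acid by holding 100 µM probe in 10 mM NaOH with 10% DMSO for an hour, no longer. Label at 1 µM in pH 5.5 lysate containing DTT, then enrich. Support for this is qualitative, so first blot small portions labelled with each form, with and without E-64 preincubation. In the full run, accept only proteins whose recovery E-64 reduces.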